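When you reconstitute F₁-ATPase from purified subunits, the choice of ATP analogue can decide whether you see a complete ring. The enzyme of the mesophilic bacterium Acetobacterium woodii needs nucleotide and magnesium to assemble. In its LILBID native mass spectra, ATP, ADP and ATPγS give α₃β₃γε, but AMP-PNP gives nothing larger than α₂β₂γε. Testing AMP-PNP alone would wrongly suggest that assembly needs hydrolysis. This pattern rests on one set of conditions, and results differ between labs, so check it with your own enzyme.

The cause is unknown. AMP-PNP might hinder entry of the third αβ pair, or complete rings might form and then fall apart during measurement. Replacing α's catalytic-site arginine with glutamine gives the same endpoint with ATP, but also reduces dimers in spectra.

Check ring completion separately for each nucleotide or mutant, since dimers don't prove that a ring forms.

1. Run each condition beside wild type with ATP and a no-nucleotide control, at identical instrument settings. A workable recipe is α, β and γε at 3:3:1, with 2 mM each of nucleotide and MgCl₂, for one hour at 4 °C.

2. Keep each sample's nucleotide and magnesium in its measurement buffers, including for chromatography. Diluting ATP and magnesium sharpens mass peaks but destabilizes complexes. Use gentle desorption, because even medium settings detach ε.

3. Calculate the masses of γε plus one, two and three αβ pairs, allowing for tags, charge states and loss of ε. Then assign each sample's largest complex. For this enzyme, expect about 270 kDa with two pairs and 378 kDa with three.

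4. Cross-check missing species in solution. Weakened dimers can survive size-exclusion chromatography yet nearly vanish from spectra. Try chromatography first for a missing ring too, after checking that your column preserves the ATP control's rings and separates them from two-pair complexes.

The nucleotide requirement isn't universal: thermophilic PS3 F₁ forms α₃β₃ without ATP or magnesium. Whether AMP-PNP has the same effect in other species, at other concentrations or incubation times, or on already assembled F₁ isn't established. Complete rings don't guarantee normal activity: expect reconstituted A. woodii preparations to be roughly a hundredfold less active than cell-assembled enzyme, uncorrected for incomplete assembly. Compare the two if function matters.

If the ATP control lacks full rings, fix the preparation or settings first. If both control and sample show them, proceed. If only the control does, confirm in solution before claiming an assembly block. When you need full rings without ATP, choose ADP or ATPγS over AMP-PNP, and verify that all three pairs are present.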